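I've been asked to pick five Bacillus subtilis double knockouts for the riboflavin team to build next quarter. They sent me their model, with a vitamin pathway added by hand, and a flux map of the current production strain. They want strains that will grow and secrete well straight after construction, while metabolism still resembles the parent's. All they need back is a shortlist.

My ranking will rest on predicted mutant fluxes, so I need to settle what "resembles" means. I could use MOMA, but its summed flux differences depend on how each equation happens to be scaled. Reactions with tiny coefficients look costly to change. I might discard a viable strain because of how someone typed a pathway.

I'll match metabolite turnovers, where coefficient and flux offset each other. After splitting reversible steps into nonnegative halves in S and the parent map w, I'll compute tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for internal metabolites. Then I'll minimize Σₘ|tₘ(v) − tₘ(w)| at steady state, within bounds, with both genes disabled, watching for two-way flux that fakes turnover.

Secretion is an individual flux, so ties matter. I'll lock that optimum and minimize Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ before reading growth and riboflavin export.

I'll favor candidates that stay near the top under other equally plausible parent maps. The accuracy evidence is thin and from yeast, so I should also try predicting mutants the team already has.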